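A hasty reader of bacterial sequences calls a gene active whenever its variable repeat leaves the reading frame intact. But the repeat also encodes protein, and a single added amino acid can disable the enzyme. Nobody knows why.

A plant geneticist can similarly mistake intact-looking chromosomes in the first meiotic division for repaired ones. Fragments emerge in the second, probably because sister chromatids no longer hold them in place. Each observer stops at a test that failures can also pass.

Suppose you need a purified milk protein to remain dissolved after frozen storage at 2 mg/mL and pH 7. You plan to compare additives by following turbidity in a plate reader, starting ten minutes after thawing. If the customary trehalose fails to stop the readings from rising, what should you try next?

Hunting for steadier turbidity risks the same mistake. Like the frame or the chromosome outline, it can look satisfactory after the damage is done, and you could select an additive that leaves most of the protein insoluble.

Constant readings may mean only that aggregates have stopped growing. Low doses protect some proteins and merely quiet the signal for others, so this protein's recovery is unknown until measured.

1. Freeze trehalose, sorbitol and hydroxypropyl-β-cyclodextrin series from below 1 mM to tens or hundreds of millimolar. Test polysorbate 80 around 0.2–0.8 mM only.
2. Thaw and ultracentrifuge, since a benchtop spin may remove less.
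3. Calculate the fraction of absorbance lost relative to never-frozen protein.
4. Choose an additive and dose giving zero loss, whatever its turbidity ranking.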